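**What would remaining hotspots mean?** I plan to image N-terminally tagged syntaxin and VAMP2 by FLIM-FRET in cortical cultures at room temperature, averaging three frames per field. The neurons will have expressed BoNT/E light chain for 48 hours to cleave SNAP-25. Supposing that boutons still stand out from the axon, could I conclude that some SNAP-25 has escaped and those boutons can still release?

**Best answer.** No. You would be inferring a demanding ability from a signal that needs much less, and such signals often survive the ability's loss. Drug-arrested Leishmania parasites can exclude a death stain yet fail to regrow, since an intact membrane is all that the stain requires.

Your FRET requires only two proteins close together, whereas release needs a working complex of three. You would overestimate release and might discard a successful treatment.

Hotspots are the expected result here. Cleavage nearly eliminates post-fusion complexes and shaft signal, but syntaxin and VAMP2 remain about 16% bound in boutons, probably as binary complexes encouraged by the active zone. That is a few points above the untreated bouton-minus-shaft difference.

Before blaming incomplete cleavage, immunostain for loss of intact SNAP-25 and check that shafts have fallen from about 22% to near background. A syntaxin/syntaxin pair should show negligible binding, excluding crowding. For any claim about release, measure exocytosis itself.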